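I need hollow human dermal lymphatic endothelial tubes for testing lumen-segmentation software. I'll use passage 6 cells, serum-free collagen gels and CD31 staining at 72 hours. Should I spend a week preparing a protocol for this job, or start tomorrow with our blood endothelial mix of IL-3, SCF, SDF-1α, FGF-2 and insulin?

Best answer: You'd be trusting conditions validated on something else, and working ranges needn't overlap. With membrane-stripped zebrafish sperm, ATP levels that support beating in calcium-free solution can fail in high calcium, though nobody knows why.

Your blood cultures offer equally false reassurance. That mix gives these lymphatic cells mostly cords that appear to fragment, leaving your software few lumens to find.

Take the week, and get four drugs. Keep your five factors, adding forskolin (10 µM), IBMX (100 µM), SB239063 (10 µM) and tubacin (10 µM) as soon as the collagen sets. Refeed with everything at 48 hours. You should have branched, hollow networks by 72, without VEGF-C or phorbol ester. Verify some cross-sections by eye before segmenting.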